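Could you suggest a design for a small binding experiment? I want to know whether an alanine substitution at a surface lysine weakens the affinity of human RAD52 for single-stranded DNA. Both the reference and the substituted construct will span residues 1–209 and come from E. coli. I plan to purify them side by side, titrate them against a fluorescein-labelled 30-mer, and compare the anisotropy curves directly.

Anisotropy rises as protein binds the labelled DNA and slows its tumbling, so each curve reflects all the binding species in the stock. That can complicate work on full-length RAD52 and its partial C-terminal deletions, which may contain different shares of open and closed rings. Closed rings bind much more weakly in one lab's preparations. Findings vary between labs, so people using those longer proteins should check by cation exchange and electron microscopy, then compare matching forms.

Your constructs, however, both stop at residue 209. This isolated N-terminal domain elutes as one species and crystallizes as closed rings, leaving you no ring pools to separate.

Purify the two proteins identically and measure their concentrations by the same method. Keep the DNA well below the expected dissociation constant, and hold buffer, salt and temperature constant. Include a DNA-only baseline, titrate to saturation in replicate, and fit both datasets with the same model.

Go ahead with the direct comparison, and read a reproducible loss of affinity as the substitution's effect on this domain.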